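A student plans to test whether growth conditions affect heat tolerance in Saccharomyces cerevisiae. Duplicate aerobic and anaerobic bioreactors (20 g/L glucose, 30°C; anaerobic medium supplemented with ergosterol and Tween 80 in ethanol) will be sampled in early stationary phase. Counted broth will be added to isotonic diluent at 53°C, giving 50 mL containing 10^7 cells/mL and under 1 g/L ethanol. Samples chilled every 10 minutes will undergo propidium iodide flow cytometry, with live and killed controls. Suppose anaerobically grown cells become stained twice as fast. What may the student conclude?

The cells leave the reactor with some broth, so the first thing to follow is the ethanol travelling with them. Fermenting 20 g/L glucose gives at most about 10 g/L, plus whatever came with the supplement, and ethanol does make heated membranes leakier. However, halving the time to staining would probably take something in the region of tens of grams per litre during heating. After dilution there is under 1 g/L, or about 0.13% by volume. Ethanol inside the cells diffuses out rapidly, so they carry no hidden reservoir. Any lasting effect of growing in ethanol is part of the growth condition being tested.

Next, both sets of cells enter the same hot diluent at the same density. The small inoculum should warm quickly, and chilling stops the heat exposure similarly for both. Cells could drop out of the count if they disintegrated, but yeast walls generally remain intact at 53°C, so leaky cells should still reach the cytometer. Selective loss large enough to create a twofold difference is unlikely, and the killed control shows where to gate them.

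Finally, propidium iodide enters cells whose membranes have failed and binds their nucleic acids. Cells that can no longer divide but still exclude dye remain in the unstained fraction. That fraction can be substantial after heating, so the staining times should not be quoted as colony survival times, but they remain a fair comparison of membrane damage.

The student may conclude that growth conditions affect heat tolerance as measured here: early stationary cells from the supplemented anaerobic culture lose membrane integrity about twice as fast at 53°C as those from the aerobic culture. Ethanol carryover is too small to be a credible explanation. The conclusion applies to the two growth regimes as a whole, without identifying whether membrane lipids, stress proteins or storage carbohydrates account for the difference.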